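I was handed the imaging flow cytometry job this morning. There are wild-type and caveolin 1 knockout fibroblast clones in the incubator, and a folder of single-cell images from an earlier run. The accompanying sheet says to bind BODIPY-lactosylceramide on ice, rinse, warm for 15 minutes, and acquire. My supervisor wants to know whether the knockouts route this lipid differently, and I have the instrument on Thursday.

Imaging thousands of cells won't help if the defect hasn't developed yet. Caveolae are a slow, minor route, and missorting takes hours of lipid excess to show. I'll leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, chase for 1 hour, and score the fraction of signal inside a LysoTracker mask. Merely chasing the cold pulse longer adds no lipid. The sheet's protocol becomes my control, where genotypes should agree. Since other labs report mixed results, I'll check several clones before trusting any difference.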